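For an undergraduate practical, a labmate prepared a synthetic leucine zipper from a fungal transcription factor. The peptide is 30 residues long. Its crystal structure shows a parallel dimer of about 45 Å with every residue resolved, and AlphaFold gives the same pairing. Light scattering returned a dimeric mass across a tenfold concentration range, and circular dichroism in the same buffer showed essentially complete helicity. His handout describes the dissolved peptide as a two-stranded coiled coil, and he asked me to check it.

The standard argument takes a matching crystal structure, prediction and mass as support for the solution structure, and its weakness is that mass says nothing about shape. That matters when a chain is long enough to form two substantial helices joined by a turn. Two such hairpins can pack into a short four-helix dimer, which both the crystal and AlphaFold may miss. One then needs length and cross-sectional radius from size-exclusion-coupled small-angle X-ray scattering.

This peptide, however, has only 30 residues. After allowing for a turn, each arm would have fewer than two heptads, too little for an ordinary leucine zipper to make a competitive bundle. Its essentially complete helicity also fits one unbroken helix. His reading is sound, and the routine checks are enough.

1. Confirm that the crystallised and dissolved peptides are identical, including any terminal caps, and that the same sequence went into AlphaFold.

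2. Divide the measured mass by the calculated monomer mass. The ratio should stay near two at every concentration, as he found.

3. Inspect the crystal interface. The a and d positions of the heptad repeat should form a continuous core with knobs-into-holes packing, which distinguishes the dimer from incidental lattice contacts.

4. Superimpose the prediction on both chains at once. Check that orientation and register agree, and note the backbone r.m.s.d. and prediction confidence.

5. Check the scale of the figure. Thirty residues at 1.5 Å each give 45 Å, matching the coordinates.

6. State the buffer, temperature and concentration range, because short zippers dissociate and unfold when warmed or sufficiently diluted.

The handout can keep its description of a two-stranded coiled coil, attributing the length and parallel orientation to the crystal and the dimeric state to light scattering. He can run the practical without any further experiment.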